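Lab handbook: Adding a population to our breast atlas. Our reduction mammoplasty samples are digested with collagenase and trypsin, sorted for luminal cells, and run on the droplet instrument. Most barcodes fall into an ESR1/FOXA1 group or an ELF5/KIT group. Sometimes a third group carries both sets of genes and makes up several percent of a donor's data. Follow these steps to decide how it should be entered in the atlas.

1. Suspect doublets even if the group outnumbers the manufacturer's prediction. That figure covers chance encounters only. Neighbors held by tight junctions can pass the sorter and lift estimates to roughly 30%.
2. Cluster each donor alone, because integration can make pairs resemble progenitors.
3. Score cell cycle and keep MKI67-positive proliferating clusters, since division also raises counts.
4. Take each parent's mean normalized expression and average the two, which mimics a joined pair. Look for a correlation of at least 0.99 with the third group, exceeding that of either parent, since relatives correlate well anyway.
5. Check for more UMIs and genes than both parents and no distinguishing markers, because a pair adds RNA without adding a program.
6. See whether DoubletFinder calls gather there, using pN = 0.25, a swept pK, and a 20% expected rate to accommodate attached cells.
7. Record and remove the group as putative doublets only if steps 4 to 6 all agree. These cutoffs are working choices and rare intermediates may exist, so stain tissue for both programs within single cells before naming one.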